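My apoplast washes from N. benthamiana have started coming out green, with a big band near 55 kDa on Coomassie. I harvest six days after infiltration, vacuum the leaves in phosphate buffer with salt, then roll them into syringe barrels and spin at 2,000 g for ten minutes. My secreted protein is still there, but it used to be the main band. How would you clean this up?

The green color and 55 kDa band, almost certainly the Rubisco large subunit, mean that cells are breaking. I'd harvest at four days and spin at 1,000 g. Since the method used to work, the likeliest cause is more fragile tissue, from early necrosis, warmer growth conditions or softer plants. Reject leaves with glassy, yellow or collapsed patches. If damage appears by day four, lower the Agrobacterium OD600 to about 0.2 to 0.3 per construct.

The next suspect is the spin, since 2,000 g can be fine for healthy leaves but crush stressed ones. Use 500 to 1,000 g for ten minutes at 4 °C, with gentle acceleration and preferably a swinging bucket rotor. If the leaves still look dark and waterlogged, spin longer at the same speed. Rolling them in Parafilm supports them and stops them crumpling into the bottom of the barrel.

Handling can also contribute. Cut with a fresh blade, rinse the cut edges, use cold buffer without detergent, release the vacuum slowly and blot the leaves dry before rolling them loosely.

To tell these apart, compare day four, day six and uninfiltrated leaves, spinning half of each leaf at 1,000 g and half at 2,000 g. Run equal volumes on one gel. Rubisco mainly at day six points to tissue damage, Rubisco only at 2,000 g points to force, and Rubisco everywhere suggests handling or growth conditions. Choose the best ratio of your protein to Rubisco, even if yield falls a little. In future preps, collect each barrel separately so that one green wash cannot spoil the pool.

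For washes you already have, spin at 16,000 g for ten minutes to remove chloroplast debris. Soluble Rubisco will remain, so follow with affinity or ion exchange purification, working cold with protease inhibitors. Alternatively, lowering the pH to about 5 and spinning again removes much of it, but check on an aliquot that your protein stays soluble.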